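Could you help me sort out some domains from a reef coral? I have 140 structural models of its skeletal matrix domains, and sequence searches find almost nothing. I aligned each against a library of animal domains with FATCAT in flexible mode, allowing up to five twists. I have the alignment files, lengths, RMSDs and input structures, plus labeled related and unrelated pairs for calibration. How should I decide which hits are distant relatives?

Recalculate every RMSD from one rigid superposition of the input coordinates, using the residue pairs FATCAT matched. Discard its fragment transformations and fit all matched Cα atoms together, with outlier rejection off. Unrelated domains share similar short fragments, so twisting greatly lowers their RMSD too and makes false hits resemble relatives. Your five-twist limit does not prevent this. Rescore the labeled pairs identically, and use them to set a boundary on length and rigid RMSD together. Inspect coral hits with apparent large hinge motions, since genuine relatives can then score poorly.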